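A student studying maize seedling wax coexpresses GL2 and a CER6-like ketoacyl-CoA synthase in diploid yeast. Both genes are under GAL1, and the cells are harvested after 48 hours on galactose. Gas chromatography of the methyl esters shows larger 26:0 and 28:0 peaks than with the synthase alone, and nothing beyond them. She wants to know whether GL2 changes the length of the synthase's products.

Every chromatogram here comes from a single expression regime. To see why that matters, follow how a peak arises.

Each elongation cycle adds two carbons, so 30:0 appears only if a 28-carbon chain goes around again and enough product accumulates by harvest. That depends on the proteins, but also on their expression, the cell's metabolism and the time allowed. The longest visible product is therefore a lower bound on capability. Maize pairs that merely boost existing peaks under GAL1 can reach 30:0 under constitutive expression.

It follows that she must change the regime before judging GL2. She should put both genes behind GPD (TDH3) on high-copy plasmids and grow a wild-type diploid for 72 hours at 30°C in selective glucose. Whether promoter, sugar or duration is decisive remains unknown, so she needs all three.

After verifying trace detection with standards, she should score length separately from amount. A longer peak missing from empty-vector, synthase-only and GL2-only cultures supports extension. Either outcome needs checking in another diploid.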